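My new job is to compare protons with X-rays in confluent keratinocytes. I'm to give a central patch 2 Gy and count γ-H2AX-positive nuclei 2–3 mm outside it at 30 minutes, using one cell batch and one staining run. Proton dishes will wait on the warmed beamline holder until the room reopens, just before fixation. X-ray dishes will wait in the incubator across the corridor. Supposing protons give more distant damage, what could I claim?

Variation in staining is the obvious worry, but everything goes through a single run, so I can leave that aside.

The arms do differ in something besides radiation, though. In one the liquid lies still while the response develops, and in the other it gets rocked. If cells keep a signal going by releasing messengers onto their neighbours, still liquid lets those messengers accumulate. My instinct says rocking would deliver them further, but it probably dilutes them so much that fewer cells join in.

Only my X-ray dishes would suffer that loss. They could score lower even if the two beams were equally effective, and I'd be crediting protons with a difference made in the corridor. Carrying the shams too wouldn't expose it, since nothing has set off a relay in them. As planned, I could claim only that the two procedures differ.

Moving partly irradiated brain endothelial cultures can reduce bystander damage at these distances, so transported dishes probably understate the undisturbed response. That rests on little evidence, and I don't know that keratinocytes behave alike. I'll therefore put a warm plate in the X-ray unit and leave dishes on it from exposure to fixation, with no change of medium, to match the proton arm. I'll also keep a carried X-ray set, fixed at the same 30 minutes, and give every arm its own shams. If movement matters, the carried set should show a smaller excess at 2–3 mm. Either way, I'll compare the beams using only the stationary dishes.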